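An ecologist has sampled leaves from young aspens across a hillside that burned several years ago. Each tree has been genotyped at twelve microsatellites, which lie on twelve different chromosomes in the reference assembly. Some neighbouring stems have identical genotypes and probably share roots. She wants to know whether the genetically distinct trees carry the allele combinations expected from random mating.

Random mating and meiosis bring unlinked loci toward independence. Let d(j) be the distance between two trees at locus j, and let D be the sum over loci. Across all pairs of trees,

var(D) = Σvar(j) + 2Σcov(j,k).

Independence makes the expected covariances zero. Each covariance is at most √(var(j) × var(k)), so scaling by that limit gives the standardized index of association:

r̄d = Σcov(j,k) / Σ√(var(j) × var(k)), summed over locus pairs.

Shuffling each locus separately supplies the null distribution. That step misleads when markers overlap or sit side by side, because they covary even under random mating. Such groups must first be reduced to one marker each.

Here, every marker has its own chromosome, so separate shuffling is appropriate and all twelve stay. Define multilocus genotypes, check that their accumulation curve levels off, and retain one stem per clone. Run poppr's `ia` with 999 permutations on both the full and clone-corrected sets. The latter answers her question, although significant association could also reflect mixed seed sources.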